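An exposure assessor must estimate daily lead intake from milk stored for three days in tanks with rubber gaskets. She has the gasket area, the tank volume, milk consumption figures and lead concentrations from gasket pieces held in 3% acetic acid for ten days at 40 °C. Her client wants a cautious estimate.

**Do these concentrations give an upper bound?**

No. Depending on formulation, elastomers can release over a hundred times more lead into the dairy simulant, 50% ethanol, than into acid.

**What should she obtain?**

She needs matching tests of fresh pieces in 50% ethanol, with blanks. Either liquid may extract more, so she keeps the higher concentration.

**How does she reach an intake?**

She calculates that concentration × (area/volume in the tank) ÷ (area/volume in the test) × litres drunk daily. Ethanol's resemblance to milk is uncertain, so a worrying estimate needs checking in milk.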